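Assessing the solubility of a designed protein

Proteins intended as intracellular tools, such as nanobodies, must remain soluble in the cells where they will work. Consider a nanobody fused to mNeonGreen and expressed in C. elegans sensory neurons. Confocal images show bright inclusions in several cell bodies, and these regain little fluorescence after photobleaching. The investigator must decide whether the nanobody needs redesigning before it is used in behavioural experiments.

The inclusions cannot yet be blamed on the nanobody. Unfused mNeonGreen, though a monomer in vitro, produces largely immobile foci in worm neuronal somata, conspicuously when overexpressed and faintly from one copy. Reducing the dose or relocating the tag can therefore leave the artefact intact.

Express the tag by itself, matching promoter, level, cells and age, and compare inclusion size and frequency. Then test the nanobody at similar expression with monomeric EYFP (A206K), which is diffuse when unfused. Inclusions shared with mNeonGreen alone and lost after the swap implicate the tag.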